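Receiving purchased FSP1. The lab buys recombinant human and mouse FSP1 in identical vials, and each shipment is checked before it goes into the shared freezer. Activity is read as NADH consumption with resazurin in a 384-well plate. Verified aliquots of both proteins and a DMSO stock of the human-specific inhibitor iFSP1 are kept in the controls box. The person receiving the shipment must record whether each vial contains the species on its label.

These are purified enzymes, whereas iFSP1 earned its human-specific label in cells. Here it can also inhibit mouse FSP1, with an IC50 around 13 μM versus 0.3 μM for human.

1. Titrate both verified aliquots over 0.01–100 μM, solubility permitting. Use the routine substrate concentrations, because IC50 can depend on them.
2. Fit blank-corrected rates, relative to DMSO, to 1/[1 + ([I]/IC50)^h], where h is the Hill slope. The figures above have little independent support, so our fits take priority.
3. Test shipments at the geometric mean of the two IC50 values, probably about 2 μM. This gives the clearest contrast, with roughly 15% of human and 85% of mouse activity left.
4. Never reject a mouse vial for failing to resist 30 μM. Sound protein can lose about two thirds of its activity there.
5. Derive nonoverlapping acceptance ranges from independent runs containing both references, so that the limits reflect everyday variation.
6. Send vials outside those ranges for full titration or intact mass, because one well cannot settle them.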